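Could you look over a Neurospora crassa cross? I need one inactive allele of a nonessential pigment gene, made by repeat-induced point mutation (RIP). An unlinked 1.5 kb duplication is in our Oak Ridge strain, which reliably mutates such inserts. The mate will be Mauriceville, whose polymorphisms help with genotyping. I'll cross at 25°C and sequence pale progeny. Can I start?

You are bringing a stock chosen for its markers into an experiment on a different function. Whatever such a stock lacks can look like a failure of the experiment, provided that the result depends on its contribution.

Mauriceville is indeed largely RIP-deficient. Its genome picks up around 5 mutations per cycle, against around 135 in proficient strains, and a competent mate doesn't restore it. It would drag down an averaged rate, and would probably leave its own duplications nearly untouched.

However, you aren't estimating a rate, and both copies that you want mutated sit in the proficient Oak Ridge nucleus. RIP acts there before the nuclei fuse, and remains abundant with Mauriceville as the mate. Start the cross as planned, pick pale progeny, and sequence the native Oak Ridge copy for a disabling change.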